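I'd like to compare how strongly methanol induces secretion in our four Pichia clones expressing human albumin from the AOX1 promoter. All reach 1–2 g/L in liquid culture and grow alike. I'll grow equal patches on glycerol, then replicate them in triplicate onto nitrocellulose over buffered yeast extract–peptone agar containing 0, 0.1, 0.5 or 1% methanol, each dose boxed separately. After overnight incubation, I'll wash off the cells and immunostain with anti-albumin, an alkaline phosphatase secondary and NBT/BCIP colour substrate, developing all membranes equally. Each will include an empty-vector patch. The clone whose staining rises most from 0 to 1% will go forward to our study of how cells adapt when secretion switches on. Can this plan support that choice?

The choice requires the rise in staining to track the rise in secretion for each clone. Equal patches and similar growth limit biomass differences, separate boxes prevent methanol vapour from crossing between doses, and the empty-vector patch reveals nonspecific staining. What remains is whether the signal stays proportional to albumin.

A rough estimate tests this. A culture reaching 1 g/L over about four days, with an assumed 10–100 g/L of dry cells, secretes around 0.1–1 µg per milligram of cells per hour. A patch carrying about 1 mg of dry cells per square centimetre would then deliver roughly 2–16 µg per square centimetre overnight. Alkaline phosphatase with NBT/BCIP detects nanogram amounts and flattens as precipitate accumulates, so induced patches are likely to lie well above its useful range. Peptone and yeast extract may also compete for binding to the membrane. Equal development and triplicates would make such a ceiling reproducible without removing it.

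The baseline matters too. Once glycerol is gone, AOX1 is partly derepressed even without methanol. A few percent of induced output from such strong producers could stain visibly. If all four clones approach the ceiling at 1%, the rise becomes that common ceiling minus each clone's basal staining. The winner would then be the clone with the faintest background, even if another gained far more secretion.

The intermediate doses do not reliably rescue the comparison, because 0.1% methanol may already saturate the stain, and the selection still uses the 1% value. Shorter development would lighten the colour but would not undo saturation of albumin capture or antibody binding.

The plan can therefore show that the clones secrete, but it cannot be trusted to rank their induction. Instead, shift glycerol-grown cells at equal density into small liquid cultures at the four methanol doses, and collect supernatants after the same overnight interval. Measure albumin by ELISA, diluting samples into the range of an albumin standard curve, and take forward the clone with the largest increase per unit biomass from 0 to 1%.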